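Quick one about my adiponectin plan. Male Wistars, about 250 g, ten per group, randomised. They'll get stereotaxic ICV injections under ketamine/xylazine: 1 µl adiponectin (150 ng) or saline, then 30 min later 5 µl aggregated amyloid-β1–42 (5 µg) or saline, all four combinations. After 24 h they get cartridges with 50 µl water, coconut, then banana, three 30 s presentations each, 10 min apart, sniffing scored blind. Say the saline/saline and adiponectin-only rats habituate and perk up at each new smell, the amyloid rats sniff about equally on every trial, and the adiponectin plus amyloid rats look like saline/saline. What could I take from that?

Odour habituation testing assumes an alert animal that explores spontaneously, which is not guaranteed a day after ketamine/xylazine, surgery and 6 µl of intraventricular fluid. However, all groups share those procedures, and the saline/saline rats habituate and respond to each new smell. Surgical after-effects are therefore too small to disable the test or explain the amyloid pattern alone.

The test also relies on motivation to turn smelling into measurable sniffing. Amyloid could reduce that motivation, so the height of the flat curve matters. Uniformly low sniffing would fit poor detection or general lethargy, whereas persistently high sniffing would suggest failed habituation. This affects what the deficit is called, but leaves the protection intact. Normal behaviour with adiponectin alone, together with the full rise-and-fall pattern in the combined group, argues against simple stimulation of sniffing.

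The result would support the conclusion that amyloid acutely disrupts odour habituation and dishabituation behaviour, and that 150 ng of adiponectin given beforehand prevents that disruption at 24 hours. Calling the effect specifically olfactory would require evidence of normal movement and non-odour exploration. The experiment would not establish reversal of existing damage or protection against chronic disease.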